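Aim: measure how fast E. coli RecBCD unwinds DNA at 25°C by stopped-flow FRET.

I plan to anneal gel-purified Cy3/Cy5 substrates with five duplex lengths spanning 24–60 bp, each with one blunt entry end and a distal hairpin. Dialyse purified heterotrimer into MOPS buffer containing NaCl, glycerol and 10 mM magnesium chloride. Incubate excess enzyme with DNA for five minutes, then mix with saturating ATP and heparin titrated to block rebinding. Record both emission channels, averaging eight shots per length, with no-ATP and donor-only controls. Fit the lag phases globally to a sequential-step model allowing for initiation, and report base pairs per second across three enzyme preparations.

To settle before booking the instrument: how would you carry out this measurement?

Timing is my first question, because RecBCD is fast and these duplexes are short. At a rough 500 to 800 base pairs per second, unwinding should take about 30 to 120 ms. That comfortably exceeds a typical dead time of a few milliseconds, so the lags should be resolvable.

The rate comes from how the lag grows with length, which requires the other delays to be similar across substrates. RecBCD melts several base pairs when it binds a blunt end in magnesium, and the last few pairs may separate spontaneously. Both shorten the distance actually unwound, but with the same end architecture they should mainly shift the intercept. Initiation is already allowed for, and the distal hairpin discourages entry from the other end. The fitted step size could depend strongly on the model, but the overall rate is much less sensitive.

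Five minutes with a nuclease in magnesium gives me brief pause. However, substantial duplex degradation by RecBCD depends on ATP-driven unwinding, so this incubation should mainly load the enzyme. Excess enzyme could cause repeated attempts, but heparin has been titrated to prevent them. Because it arrives with ATP, it does not compete during loading, and any complexes that fail to start should chiefly reduce amplitude.

Protein approaching Cy3 can brighten it without strand separation. The donor-only control and both emission channels should expose that contribution, while the no-ATP shots cover mixing artefacts and bleaching. Reannealing of a released strand at the usual nanomolar concentrations should be far slower than these lags.

I would book the instrument and carry out the measurement as planned. I am fairly confident that the remaining risks are small or covered by the existing controls, and that the fit will give a sound unwinding rate for this buffer at 25°C.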